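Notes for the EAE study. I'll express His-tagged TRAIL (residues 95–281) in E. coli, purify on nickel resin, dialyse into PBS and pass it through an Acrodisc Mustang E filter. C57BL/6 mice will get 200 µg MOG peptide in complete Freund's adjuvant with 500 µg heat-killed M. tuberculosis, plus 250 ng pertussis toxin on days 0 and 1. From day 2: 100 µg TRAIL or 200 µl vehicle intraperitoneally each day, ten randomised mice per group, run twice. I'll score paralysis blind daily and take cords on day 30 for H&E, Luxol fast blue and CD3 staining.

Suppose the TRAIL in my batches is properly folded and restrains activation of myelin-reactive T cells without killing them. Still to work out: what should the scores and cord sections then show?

MOG-induced disease depends on T cells being primed in the draining lymph nodes over the first week or so, then entering the cord, where they are reactivated and recruit the macrophages that strip myelin. Daily TRAIL from day 2 covers most of priming and all of the effector phase, so restraining activation should reduce the number of damaging cells that reach the cord.

Because the protein comes from E. coli, endotoxin deserves a thought: repeated LPS dosing can itself alter EAE, and the vehicle would contain none. That would require substantial carryover, however, and the Mustang E membrane is there specifically to bind endotoxin. The traces likely to remain are a poor explanation for sustained protection in mice already given mycobacterial adjuvant and pertussis toxin.

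Vehicle mice should develop tail weakness at roughly days 10 to 14 and peak around days 15 to 20, typically with hindlimb weakness or paralysis. TRAIL-treated mice should have lower peak and cumulative scores, probably with later onset, and some may stay well. The size of the reduction can't be predicted, but twenty mice per arm over two blinded runs should reveal a substantial one.

At day 30, treated cords should show fewer and smaller inflammatory foci on H&E, better preserved white matter on Luxol fast blue, and fewer CD3-positive cells. That lower count would reflect reduced expansion and entry of T cells, and should broadly track the milder paralysis.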